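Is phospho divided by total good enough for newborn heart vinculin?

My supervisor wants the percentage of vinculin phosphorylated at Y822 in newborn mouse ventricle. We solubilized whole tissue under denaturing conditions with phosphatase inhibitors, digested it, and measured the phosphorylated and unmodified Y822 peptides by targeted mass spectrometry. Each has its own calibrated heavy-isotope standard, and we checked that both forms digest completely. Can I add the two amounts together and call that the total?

A hasty verdict would wrongly reject your denominator because "total vinculin misses pY822." That warning concerns staining of fixed developing mouse heart, where V9131 and V4505 leave the cytoplasmic phospho-puncta unlabeled, perhaps owing to protein conformation. You measured digested peptides by mass, so neither folding nor antibody recognition determines what gets counted. Go ahead with the standard calculation. Convert each peptide's signal to moles using its own heavy standard, then calculate percent phosphorylated as 100 × phosphorylated / (phosphorylated + unmodified). Report that value for each heart, along with the spread between animals.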